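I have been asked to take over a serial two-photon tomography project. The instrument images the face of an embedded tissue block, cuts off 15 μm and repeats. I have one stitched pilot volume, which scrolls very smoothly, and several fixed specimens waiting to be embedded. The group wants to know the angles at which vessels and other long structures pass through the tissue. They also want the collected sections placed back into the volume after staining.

If I simply joined the ends of each vessel, I would count any sideways drift of the images as anatomy. Adjacent planes can agree within 20 μm while the ends of the stack differ by a few hundred microns, mostly along one axis. A creep of 2 μm per cut would lean an upright vessel by nearly 8° and still scroll smoothly. Stage coordinates won't reveal movement of the block itself, and registering on tissue would straighten real slopes along with false ones.

What I need most is a reference that cannot lean, and it has to go in before cutting. Every slice through a sphere has the same lateral centre. I'll therefore embed the remaining specimens among fluorescent agarose beads about 90 μm wide, visible on both microscopes. I want a few hundred per plane, with 20 as the minimum for affine registration.

I'll segment them in each stitched plane with a U-Net and watershed, then fit radially symmetric profiles for centre, uncertainty σ and radius. After discarding bad fits and odd sizes, I'll link nearest neighbours in consecutive planes and keep beads present in at least two physical sections.

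Bead b in planes i and j gives r = (x_bi − x_bj) − (d_i − d_j). I'll find all offsets d at once by minimising Σr²/(σ_bi² + σ_bj²), with the first fixed at zero, and repeat for y. After subtracting them, the y–z tilt is arctan[(Δy − Δd_y)/Δz].

Bead patterns will also identify shuffled or flipped sections, which I'll align roughly and then map to the corrected volume by affine fits to the centres.

The expected drift size comes from one instrument, and blade push is only its likely cause. I'll plot our offsets and uncertainties against depth, compare them with the cutting direction, and confirm that held-out beads stand upright. The pilot has no reference, so its angles remain unverified.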